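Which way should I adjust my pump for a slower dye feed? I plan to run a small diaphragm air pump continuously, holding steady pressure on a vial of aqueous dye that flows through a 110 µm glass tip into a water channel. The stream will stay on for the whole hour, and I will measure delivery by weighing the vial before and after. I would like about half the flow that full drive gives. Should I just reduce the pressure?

Yes, lower the pressure, because steady flow falls as pressure falls.

Turning down backfires when a diaphragm pump fires timed pulses of watery liquid into oil through a tip like yours and you want the smallest repeatable droplet. There, weaker pressure needs longer pulses and roughly doubles the minimum, so brief pulses at full drive work best. Your stream runs continuously, so no minimum pulse is involved.

Reduce the drive, let the flow settle, and divide the vial's mass loss by the liquid's density and the elapsed time. Adjust until you reach half the original rate.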